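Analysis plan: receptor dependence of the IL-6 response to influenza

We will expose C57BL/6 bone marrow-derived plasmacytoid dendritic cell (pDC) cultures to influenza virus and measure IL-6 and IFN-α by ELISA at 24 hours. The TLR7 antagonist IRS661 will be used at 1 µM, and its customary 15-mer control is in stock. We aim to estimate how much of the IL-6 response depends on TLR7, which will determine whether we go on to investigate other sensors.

Use an equimolar, fully phosphorothioated scramble of IRS661 as the reference, provided that it first matches vehicle. The 15-mer is unsuitable because, at 1 µM, it induces strong IL-6 by itself in these cultures and raises the IL-6 response to virus. That inflated reference would exaggerate TLR7 dependence. Virus-driven IFN-α barely changes, so it would give no warning.

The scramble leaves both cytokines unchanged at 1 µM in virus-stimulated 129S7 cultures, but its behavior in C57BL/6 cells or without agonist is still unknown. The analysis will therefore proceed in this order.

1. We will compare vehicle, 15-mer and scramble, with both oligos at 1 µM, with and without virus.
2. We will accept the scramble only if it neither raises nor lowers either cytokine relative to vehicle in either condition.
3. We will calculate the fraction of IL-6 blocked as 1 − (virus-induced IL-6 with IRS661 ÷ virus-induced IL-6 with scramble).

A stimulating scramble will be replaced. An inhibiting one will be replaced or retested with both it and IRS661 at a lower dose. We will estimate TLR7 dependence only after a control passes.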